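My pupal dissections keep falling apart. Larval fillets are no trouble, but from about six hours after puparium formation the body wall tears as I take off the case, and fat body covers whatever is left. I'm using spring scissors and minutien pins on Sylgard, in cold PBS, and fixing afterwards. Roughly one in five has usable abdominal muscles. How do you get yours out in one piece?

The most useful change is to fix before removing the case. At around six hours the epidermis is separating from the puparium, and until pupal cuticle forms there is little to support it. Larval muscles are also breaking down, so a larval technique will tear the wall.

- Stick the dried pupa to double-sided tape, ventral side down for dorsal muscles, and remove the operculum.
- Before head eversion, at about 12 hours, leave the case on as a support. Cut off both ends, transfer to PBS and bisect lengthwise, away from the muscles you want. A fresh razor blade crushes less than scissors.
- For older pupae, peel the case in small strips on the tape, pulling outwards, then lift the animal off with a wet brush and bisect it. If it still tears, cut off the head end and fix for 20 minutes before peeling.
- Rinse out loose contents, then fix the halves in 4% formaldehyde for 20 to 30 minutes at room temperature. Heavy fixation before rinsing makes the fat harder to shift.
- Clear the remaining fat with gentle puffs of PBS from a P200, then ease away any remaining case. Leave stubborn patches and tracheae, since pulling them takes muscle too.
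- Pin only through the thorax or spare edges, and stain in a glass well, changing solutions around the tissue. Adding 0.1 to 0.3% Triton after fixation reduces sticking.

Collect white prepupae and age them at 25°C, and practise at 48 to 72 hours, when the wall is tougher, before working backwards. Check a few with phalloidin, because some apparent failures may be normal: many larval abdominal muscles are gone by about a day, and adult fibres take roughly another day to form.

If the earliest stages remain unreliable, image a fluorescent muscle reporter, such as Mef2-GAL4 driving GFP, in intact animals. The dorsal muscles are visible through the case under a little halocarbon oil.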